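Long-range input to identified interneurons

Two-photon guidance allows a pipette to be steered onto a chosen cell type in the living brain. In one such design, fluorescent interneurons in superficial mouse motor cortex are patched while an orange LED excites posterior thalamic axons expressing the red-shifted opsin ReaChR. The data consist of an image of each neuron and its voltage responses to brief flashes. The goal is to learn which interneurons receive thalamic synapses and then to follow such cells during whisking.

Although slice practice suggests combining micromolar tetrodotoxin (TTX) with 4-aminopyridine, neither choice suits this preparation. Like ChR2, strongly driven ReaChR supports release in vivo without action potentials, probably by depolarizing terminals directly. The convulsant 4-aminopyridine is therefore not required. Dilute TTX, meanwhile, risks leaving buried neurons able to relay excitation.

Adjust the LED to deliver about 20 mW at the tissue over a spot roughly 400 µm across, and measure EPSP onsets after 2 ms pulses. Cover the exposed cortex with 1 mM TTX alone. When the interneuron no longer fires to injected current, repeat the flashes. A remaining EPSP marks a connection, while its loss means that none was detectable.

After approximately 15 cells, find the pre-drug latency that best divides these outcomes, expecting about 5 ms. Apply that threshold to drug-free recordings during whisking, holding illumination constant because weaker light can delay direct responses.

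The evidence does not cover every cell type, so inspect the two latency distributions in the chosen interneurons. Where they overlap appreciably, continue testing with TTX.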